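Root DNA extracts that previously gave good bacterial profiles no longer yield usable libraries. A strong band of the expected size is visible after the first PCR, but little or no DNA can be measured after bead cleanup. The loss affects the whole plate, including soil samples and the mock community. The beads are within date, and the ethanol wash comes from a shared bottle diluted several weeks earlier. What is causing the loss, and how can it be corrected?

The old ethanol wash is the likeliest cause. Diluted ethanol weakens through evaporation in a frequently opened bottle, and a watery wash releases DNA from the beads. Prepare 80% ethanol on the day, measuring 40 ml of absolute ethanol and 10 ml of water separately.

The next possibility is failed binding, from settled beads, an incorrect ratio or a stock damaged by freezing. Bring the beads to room temperature, resuspend thoroughly and use 0.8 volumes per volume of PCR for typical 16S amplicons. Overdrying also reduces recovery, so after two 30 second washes on the magnet, dry only until the pellet loses its shine, then resuspend fully in 10 mM Tris, pH 8.5.

To distinguish these, pool some PCR product and clean equal portions using the old ethanol, fresh ethanol, and fresh ethanol with another bead stock. Save the binding supernatants, and run them on a gel beside the input and eluates. Recovery with fresh ethanol alone implicates the wash, while product in the supernatant indicates failed binding. A strong eluate band with no measurable DNA points to the quantification assay, which needs fresh dye and standards.

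Once recovery is confirmed, repeat the first PCR from the original extracts. If the bead plate was kept, try eluting it again first. A column cleanup is a suitable fallback.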